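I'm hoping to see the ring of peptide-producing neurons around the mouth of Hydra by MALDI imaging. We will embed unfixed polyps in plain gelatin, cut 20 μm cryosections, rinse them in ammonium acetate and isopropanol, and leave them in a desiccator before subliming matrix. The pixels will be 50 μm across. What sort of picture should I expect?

Most people would ask about polymer peaks from the embedding compound, but plain gelatin spares you those. I would look instead at the stage where a flimsy, soaked structure dries in contact with gas. As its pores empty, surface tension draws their walls inward, and a weak framework can split however slowly this happens.

That probably explains why rinsed planarian sections crack, in a desiccator as well as under nitrogen, enough to spoil maps at your pixel size. Hydra's body wall is only two cell layers thick, so I suspect it will suffer too. A continuous ring could then look like separate clusters.

In planarians, moving sections directly from isopropanol into supercritical CO₂ drying minimizes cracks while keeping neuropeptides detectable and localized. Test that on adjacent Hydra sections, sending one to the desiccator and the other, never allowed to dry, into an isopropanol-filled critical point dryer. Purge with liquid CO₂ for 4 min, hold above 1200 psi and 31 °C for 4 min, and depressurize slowly while warm. Score cracking, peptide intensity and signal outside the tissue. Switch if the CO₂ sections are more intact with their peptides still in place.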